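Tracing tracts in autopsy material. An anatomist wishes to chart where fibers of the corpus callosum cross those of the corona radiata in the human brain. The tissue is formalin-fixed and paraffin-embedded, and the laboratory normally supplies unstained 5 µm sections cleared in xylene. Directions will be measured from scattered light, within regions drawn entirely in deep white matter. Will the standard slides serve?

A directional signal arises because a fiber bundle scatters light mostly at right angles to its axis. As a lamp travels around the section, each pixel brightens at two opposing positions, and a crossing bundle adds a second pair of peaks.

Preparation becomes a concern when the target is unstained gray matter. In at least some thin human brain sections, its peaks are readable in paraffin and lost after xylene, which is why such work is scanned before dewaxing. The anatomist's regions, however, all lie in white matter, whose orientations survive the treatment. Any convenient stage will do.

The procedure is therefore the ordinary one. Mount all the cleared sections in the same way, choose an exposure that avoids saturation, and collect images around the full circle of lamp positions. Convert each peak pair into a direction, exclude scratches and folds, and mark the pixels with two directions to outline the crossing zone. The anatomist should order the standard dewaxed slides and scan them as supplied.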